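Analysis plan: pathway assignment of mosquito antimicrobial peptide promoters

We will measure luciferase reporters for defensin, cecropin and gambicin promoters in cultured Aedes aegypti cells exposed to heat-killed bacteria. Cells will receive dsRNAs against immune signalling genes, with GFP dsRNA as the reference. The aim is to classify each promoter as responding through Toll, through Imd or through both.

Each reading reflects everything a promoter needs in order to fire, so a drop after silencing a transcription factor does not identify the upstream pathway. In at least one stock of Drosophila S2 cells, Relish knockdown reduces a Drosomycin reporter driven by the Toll ligand Spätzle, yet Imd knockdown has no effect. That result is not uniform across laboratories, and for mosquito cells it is a reason to test the Relish counterpart, REL2.

We will run GFP, MyD88, IMD and REL2 dsRNAs in triplicate, with and without stimulation, and verify each knockdown. Signals will be divided by a co-transfected normaliser and expressed relative to the matching GFP wells.

We will also apply these dsRNAs to a response induced by a Toll-specific stimulus. If MyD88 silencing blocks it and IMD silencing spares it, a reduction with REL2 dsRNA will disqualify REL2 as a negative control.

Promoters will be classified by adaptor: Toll if induction needs MyD88, Imd if it needs IMD, and both if each contributes. Any promoter affected only by REL2 silencing will remain unassigned.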